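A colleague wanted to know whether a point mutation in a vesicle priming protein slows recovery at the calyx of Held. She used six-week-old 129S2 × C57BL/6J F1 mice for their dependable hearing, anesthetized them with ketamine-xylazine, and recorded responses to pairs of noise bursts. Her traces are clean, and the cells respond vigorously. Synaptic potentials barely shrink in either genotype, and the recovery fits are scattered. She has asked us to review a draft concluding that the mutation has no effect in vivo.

The conclusion is premature, because the controls have almost no depression to recover from. The background is the likely reason. These hybrids fire spontaneously about twice as fast as C57BL/6J mice, which probably leaves the synapse depressed before any sound arrives.

With a fraction f depleted per spike and a recovery time constant τ, strength during sound relative to baseline is about (1 + fτ × resting rate) / (1 + fτ × driven rate). Raising the resting rate flattens the response even at a synapse that depresses readily.

She should first plot her existing ratios against firing in silence. That is a useful check, since tonic depression is an inference and the strain evidence is limited to a few mice of one cross.

The main remedy is to repeat the work in littermates on pure C57BL/6J, aged 30–60 days, with hearing verified by auditory brainstem responses. She should log every neuron's spontaneous rate and breed enough mice to allow for only a third to a half of cells being under 20 Hz.

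Each 4 s sweep should contain a 400 ms broadband burst at 80 dB SPL, followed by another after a gap of 40–1280 ms. Because the spike obscures the EPSP's peak, she should use its steepest rising slope, averaged over the last 50 ms of the burst and divided by the pre-sound value. She should then redraw the plot and test genotypes separately on each side of 20 Hz, as busy cells dilute differences.

Before interpreting the mutants, she should see quiet controls lose around 40% of their strength and controls recover with a time constant of roughly 200 ms. Resting and driven rates must also be comparable across genotypes. Her hybrid recordings remain useful for questions about transmission failures or recovery from action potential depression.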